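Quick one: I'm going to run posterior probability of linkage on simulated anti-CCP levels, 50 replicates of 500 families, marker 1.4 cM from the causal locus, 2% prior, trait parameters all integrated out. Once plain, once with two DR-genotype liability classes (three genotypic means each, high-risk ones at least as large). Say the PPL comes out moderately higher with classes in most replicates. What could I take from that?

You could take it that allowing for DR genotype moderately strengthens the evidence for this true linkage under your simulated model. The likely reason is that DR accounts for some of the variation in anti-CCP, so class-specific means let each person's level say more about their genotype at the linked locus.

Going from three means to six might look like a free boost, and it would be if you maximized over them. But the PPL averages over the trait parameters, so poorly fitting values count along with good ones, and extra dimensions bring no automatic reward. With an unlinked marker, neither model has systematic cosegregation to pick up, and with 500 families both should usually fall below the 2% prior. Your ordering constraint just restricts the means being averaged over and supplies no marker information.

Both analyses also use the same families and prior, so the comparison is properly paired. Report how many of the 50 replicates improve, along with the median and spread of the differences, as a real, moderate gain from modelling DR.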